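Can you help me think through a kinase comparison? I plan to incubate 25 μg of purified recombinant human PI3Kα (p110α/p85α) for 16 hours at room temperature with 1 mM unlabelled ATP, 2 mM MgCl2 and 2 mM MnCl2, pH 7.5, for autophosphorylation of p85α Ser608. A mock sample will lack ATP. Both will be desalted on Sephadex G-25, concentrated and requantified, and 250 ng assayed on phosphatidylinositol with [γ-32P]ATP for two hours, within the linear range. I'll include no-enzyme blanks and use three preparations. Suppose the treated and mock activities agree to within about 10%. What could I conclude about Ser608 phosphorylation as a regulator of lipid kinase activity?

Let's imagine we report no regulation and turn out to be wrong, despite clean blanks and three agreeing preparations. Working backwards, what those controls cannot see is whether the two samples actually differed at Ser608.

First, the preincubation might have modified too few molecules. If phosphorylation inhibited by 80%, we would need occupancy to rise by less than about 12 percentage points to stay within 10%. For twofold inhibition, the limit is about 20 points. But we are giving the enzyme 16 hours, a vast excess of ATP and manganese, which favours this reaction, and each kinase only has to modify its own partner subunit. Such poor conversion is unlikely. The phosphoserine should also survive desalting and concentration.

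Second, the mock might catch up once we add ATP for the two-hour assay. If that strongly inhibited it, we would see a fast initial rate that then slowed, which a linear time course argues against. It would have to finish within the first several minutes to escape notice, and that is unlikely, particularly if the assay uses magnesium alone.

Third, both samples might arrive already phosphorylated from the expression host. Some starting phosphate is quite plausible, but partial occupancy would only shrink the contrast. Even starting half occupied, completing an 80% inhibitory modification would cut activity by about two thirds. To hide that effect, the site would have to be nearly full already, which is possible but less likely.

Our likeliest reading is therefore that Ser608 autophosphorylation is not a major regulator of basal lipid kinase activity on phosphatidylinositol in vitro. Measuring occupancy in both samples by Phos-tag gel or mass spectrometry would document the contrast and tell us how small an effect we can exclude. Modest effects, and roles in receptor-stimulated signalling in cells, would remain open.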